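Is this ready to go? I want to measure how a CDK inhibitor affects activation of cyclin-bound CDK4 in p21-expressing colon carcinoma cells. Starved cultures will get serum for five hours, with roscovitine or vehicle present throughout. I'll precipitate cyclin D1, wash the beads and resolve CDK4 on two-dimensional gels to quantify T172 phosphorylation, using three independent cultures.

Best answer: A single pull-down can hide a drug's effect when treatment shifts the active enzyme among complexes that the antibody collects equally well. That is probably what happens with palbociclib, which lowers T172 phosphorylation in p21 precipitates but leaves it intact in cyclin D1 precipitates. For the effect to be hidden, phosphorylated CDK4 has to persist on the cyclin.

You are using roscovitine throughout stimulation in cells that express p21. Sustained CDK2 inhibition under those conditions lowers T172 phosphorylation in the cyclin pull-down itself, and washing off the drug won't put the phosphate back.

Run it as written. Divide the most acidic CDK4 form by total CDK4 on each gel, note the recovery, and expect a lower fraction with roscovitine.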